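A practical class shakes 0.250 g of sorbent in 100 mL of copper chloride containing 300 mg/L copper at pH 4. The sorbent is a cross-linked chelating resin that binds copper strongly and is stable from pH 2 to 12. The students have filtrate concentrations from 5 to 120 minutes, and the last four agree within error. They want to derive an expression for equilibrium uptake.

Copper starts at mass C₀V, and CₜV remains dissolved at time t. The difference sits on sorbent mass m, so q = (C₀ − Cₜ)V/m.

This quantity can peak and fall when a solid transforms and releases metal, as ZIF-8 may. Evidence for that is mixed, so check such solids with a day-long series. This resin, however, stays intact at pH 4 and holds copper tightly, so the ordinary calculation applies. Average the last four concentrations to obtain Cₑ in mg/L. Then qₑ = (300 − Cₑ) × 0.100/0.250, in mg/g.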